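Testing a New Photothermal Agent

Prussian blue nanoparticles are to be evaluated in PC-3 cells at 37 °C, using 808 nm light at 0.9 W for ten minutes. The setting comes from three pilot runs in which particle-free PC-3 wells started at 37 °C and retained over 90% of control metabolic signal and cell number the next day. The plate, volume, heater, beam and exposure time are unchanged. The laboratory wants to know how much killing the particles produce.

Keep the power at 0.9 W and proceed to the controlled comparison. A laser setting needs to be re-established when it was chosen at room temperature and is then used at 37 °C. That move can lower tolerance some three- to fivefold, even if the medium barely warms. Here the pilot wells already started at 37 °C, and survival was measured directly in the same cells and apparatus. There is no reason to reduce the power or repeat the search.

1. Incubate cells with a range of particle concentrations without irradiation. Choose a concentration that leaves viability essentially unchanged.
2. Seed replicate wells for four conditions: no treatment, laser alone, particles alone, and particles with laser.
3. Load the appropriate wells, then wash all wells alike to remove unbound material. Restore the medium to the volume used in the pilot.
4. Equilibrate the plate to 37 °C and irradiate the designated wells for ten minutes. Hold the others at that temperature for the same period. Document the initial temperature and the irradiance, calculated as 0.9 W divided by the beam area.
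5. After 24 hours, measure metabolic activity. Subtract suitable blanks, checking that the colored particles do not distort the readout, and divide by the corrected untreated value. Count the cells and apply a death stain as well, since cells can be lost without leaving visibly dead ones behind.
6. Perform three independent experiments and report the size and variability of the loss in each condition.

If viability falls only where particles and light are combined, attribute the killing to their combination in the ordinary way. The laser-alone wells serve as a routine check that the equipment behaves as it did in the pilot. The conclusion applies to this line under these culture conditions and does not define a safe exposure for tissue.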